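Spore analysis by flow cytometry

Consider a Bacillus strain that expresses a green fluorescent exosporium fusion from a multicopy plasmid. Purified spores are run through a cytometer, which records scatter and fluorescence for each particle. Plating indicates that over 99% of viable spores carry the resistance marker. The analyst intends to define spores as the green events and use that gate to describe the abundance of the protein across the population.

A green gate can discard many real spores, because plasmid fusions may leave a substantial subset dark despite nearly complete marker retention. Resistance does not guarantee protein expression or assembly.

Instead, gate single spores by scatter, confirm purity microscopically, and set the fluorescence threshold with untagged spores. Divide positive events by all gated spores. For population measurements, integrate one copy of the fusion into the chromosome, expecting weaker signal but labeling above roughly 90%. This expectation derives from exosporium proteins in a single species, so verify it in independent preparations.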